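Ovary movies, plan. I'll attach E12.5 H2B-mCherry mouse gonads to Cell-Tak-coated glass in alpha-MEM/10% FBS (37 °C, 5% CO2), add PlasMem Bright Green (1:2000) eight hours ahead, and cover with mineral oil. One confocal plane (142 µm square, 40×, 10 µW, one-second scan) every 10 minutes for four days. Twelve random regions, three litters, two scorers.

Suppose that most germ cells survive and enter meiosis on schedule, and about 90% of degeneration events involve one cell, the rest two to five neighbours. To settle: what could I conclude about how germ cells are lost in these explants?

If your conclusion turned out wrong despite good survival and agreeing scorers, I'd look first at the single plane. A cell that seems to die alone could have a dying partner above or below it. However, germ cells are roughly 10–15 µm across and packed in clusters, so a section through a sizeable dying cyst would usually show several cells. You will miscount some pairs and small groups as singles, but whole-cyst death could only give 90% singles if you nearly always grazed the cyst's edge. That is implausible across twelve random regions.

I'd also consider light damage killing connected cells together. You deliver 576 scans of 10 µJ, or about 6 mJ per field over four days, with ten minutes between scans. That is gentle, and good survival with timely meiosis supports this. Light-induced cluster death would also push you towards group events, so it couldn't explain their scarcity.

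You could conclude that germ cell degeneration in these explants mainly affects individual cells, occasionally small neighbouring groups, and that simultaneous death of whole large cysts is not the main route. Report the 90% as an in-plane figure that probably somewhat overstates true single-cell events. The finding covers roughly E12.5 to the equivalent of E16.5, so it doesn't address perinatal loss, and it doesn't identify the death pathway or show whether neighbours dying together shared bridges.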